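Gene knockdown is supposed to reveal a protein's job by taking the protein away. In HepG2 liver cancer cells, however, RNA for the usually widespread enzyme NSD1 is nearly absent already. Targeting it probably yields only noise and off-target changes, which may be reported as its functions. The general problem is that a familiar stock can lack something everyone presumes it has.

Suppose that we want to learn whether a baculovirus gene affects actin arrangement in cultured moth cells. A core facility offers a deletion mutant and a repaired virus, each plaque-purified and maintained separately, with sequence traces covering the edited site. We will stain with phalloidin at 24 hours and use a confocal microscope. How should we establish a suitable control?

Here too, most of what we believe about the material comes from its name. Separately kept lineages change in unmonitored places, and an assay cannot tell those changes from the intended one.

| Part | Knockdown | Virus comparison |
|---|---|---|
| Trusted stock | HepG2 | Facility's pair |
| Presumption | Target is expressed | Other genes match |
| False reading | Noise taken for function | Stray mutation taken for the deletion's effect |
| Where to look | One known target | Entire genome |

The last row changes the remedy, since we have no single suspect to test. The actin difference could be exaggerated or obscured. Herpesvirus pairs with correct target alleles can be a dozen or more protein-altering mutations apart, though that number may not hold for baculoviruses.

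Qualify the control by sequencing both working stocks in full. Map them to one reference, search for small variants, large deletions and foreign DNA, and note unresolved repeats. Accept the repaired virus if it matches the mutant outside the repair. Failing that, use a sequenced, matching parent, or request a fresh pair from one clone and check it likewise.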